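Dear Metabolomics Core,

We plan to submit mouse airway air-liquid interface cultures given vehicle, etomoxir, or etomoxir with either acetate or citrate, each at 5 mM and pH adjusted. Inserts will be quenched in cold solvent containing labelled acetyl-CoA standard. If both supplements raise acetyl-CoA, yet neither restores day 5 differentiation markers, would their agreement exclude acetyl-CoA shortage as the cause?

Dear colleagues,

Acetyl-CoA loss during extraction is most people's concern, but your cold quench and internal standard cover it.

We would look instead at the reliance on two similar remedies. Agreement adds little when both could share an unwanted action on the endpoint, since both would then fail whatever the truth.

Each of your supplements can block airway differentiation at 5 mM without any etomoxir, possibly by inhibiting fatty acid oxidation through feedback. Our measurements could thus lend authority to a false exclusion. The evidence is narrow and varies by laboratory, so please test this before sending samples.

Add acetate-only and citrate-only groups across three independent cultures, with equal sodium and a day 0 baseline. If markers fail to rise in those groups, the rescue is uninterpretable. Titrate down, and send us material only from a dose that allows differentiation.

We also suggest inhibiting SLC25A1 and ATP citrate lyase individually, to learn whether reduced cytosolic supply recreates the defect by day 10. Ciliation falls in some settings but not others. If yours holds up, confirm depletion with a histone acetylation blot and try knockdown or BMS-303141 before reporting a negative.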